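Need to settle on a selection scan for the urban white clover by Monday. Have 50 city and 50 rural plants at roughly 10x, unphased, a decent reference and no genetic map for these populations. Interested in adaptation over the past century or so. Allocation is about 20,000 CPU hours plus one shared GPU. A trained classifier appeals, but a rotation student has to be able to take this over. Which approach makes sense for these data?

I'd use a windowed city versus rural FST scan. A century of adaptation mostly shifts existing variants, which sweep classifiers detect poorly. FST needs no phasing, map or GPU, fits your allocation and is easy to hand over.

Use ANGSD genotype likelihoods, starting with 20 kb windows. Clover is allotetraploid, so filter out poor mapping quality and excess depth. Check structure and relatedness, drop clones, then shortlist the top 1%, using label permutations to gauge noise and reduced urban diversity as support.

If the plants span several cities, compare each pair and prioritise repeated hits. With strong structure, use BayPass's contrast statistic instead.

Check the cyanogenesis loci Ac and Li by read depth, since SNP scans can miss their deletions.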